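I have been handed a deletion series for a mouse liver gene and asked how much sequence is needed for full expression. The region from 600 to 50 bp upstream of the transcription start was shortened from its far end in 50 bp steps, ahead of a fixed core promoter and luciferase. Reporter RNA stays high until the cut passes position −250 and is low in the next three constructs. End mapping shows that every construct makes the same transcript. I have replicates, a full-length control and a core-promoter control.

Before I draw a boundary at the drop, I should ask whether those three failures could mislead me. They could if I were shortening an element that works as RNA. There, a cut can leave part of a dispensable hairpin, which may pair with the functional core and disable it. Neighboring cuts can share that defect, so one has to cut past the whole structure and see whether activity returns.

That requires the trimmed sequence to be in the RNA. All of these deletions lie upstream of the transcription start, and the transcript is identical in every construct. No cut can leave a remnant in the message. This is ordinary promoter mapping, and I can read it in the usual way.

First, I will normalize reporter RNA to the cotransfected reference. I will then calculate retained activity as (construct − core promoter)/(full length − core promoter), using the scatter of the controls to decide what counts as a real loss.

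Second, I will check that the replicates agree on where the drop occurs. If they do, the construct starting at −250 is the shortest fully active one, and something needed for full expression lies in or overlaps the interval from −250 to −200.

Third, I will narrow that interval with cuts about 10 bp apart. To find the other boundary, I will trim from the promoter side, then combine the two trims and confirm that the fragment still works.

Fourth, I will look for transcription factor binding sites in the interval and replace the candidates with sequence of equal length in the full construct. That preserves spacing and checks that the loss was not simply due to moving vector DNA closer.

I will report −250 as the working upstream boundary in these cells. There is no reason to order RNA probing or extra deletions in search of a recovery.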